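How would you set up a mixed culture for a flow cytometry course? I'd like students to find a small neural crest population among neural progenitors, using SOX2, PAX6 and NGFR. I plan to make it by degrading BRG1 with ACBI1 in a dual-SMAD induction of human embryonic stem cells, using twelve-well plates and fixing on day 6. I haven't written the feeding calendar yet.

Best answer: You are using a drug to redirect an early fate choice, so the calendar has to allow for its effect to develop. Cells told to differentiate can get under way before even a rapid degrader has changed their behaviour, perhaps on the strength of remaining protein, perhaps because chromatin responds slowly. If you simply mix ACBI1 into the induction medium, your students will be hunting for a population that is essentially missing.

Put the first 0.5 µM dose into pluripotency medium a full day before induction. Next day, check for BRG1 loss and continued OCT4 and NANOG expression. Plate 200,000 cells/cm² on Matrigel in induction medium with ACBI1 and 10 µM Y-27632, and refresh the degrader daily. Expect roughly 10% crest.

Lines may vary, so rehearse with a day 0 start for comparison, plus pretreated wells washed out on day 0 or day 3, to bracket when yours is sensitive.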